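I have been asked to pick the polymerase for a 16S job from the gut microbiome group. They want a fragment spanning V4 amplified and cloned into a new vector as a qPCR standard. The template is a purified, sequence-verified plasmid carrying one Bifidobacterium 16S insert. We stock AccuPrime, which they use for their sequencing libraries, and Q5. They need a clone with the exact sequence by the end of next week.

My usual approach is to take the enzyme with the highest fidelity, and its flaw is that fidelity does not predict chimera formation. That matters when amplifying 16S from a community, where an unfinished strand from one organism can prime on the gene of another. For that job I would compare enzymes on a mock community, because denoising clears most base errors while many chimeras survive filtering.

Here, though, the template is one verified plasmid with one insert. An unfinished strand can only find another copy of the same sequence, and extending it restores that sequence. There is no second parent, so a mock comparison would tell me nothing useful.

Misincorporation is the risk that remains. Each clone descends from one product molecule and keeps any wrong base it carried, so fidelity is the right criterion. I will use Q5 with the recommended conditions and a modest number of cycles, check the band, and clone it. Then I will Sanger sequence a few inserts in both directions and hand over one that matches.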